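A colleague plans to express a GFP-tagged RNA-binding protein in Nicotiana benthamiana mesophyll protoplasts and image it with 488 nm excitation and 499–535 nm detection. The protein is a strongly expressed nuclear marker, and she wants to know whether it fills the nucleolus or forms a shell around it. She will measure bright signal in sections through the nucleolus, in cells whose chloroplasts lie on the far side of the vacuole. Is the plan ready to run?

The plan is sound. With these cells and settings, a green ring deserves suspicion when it borders a chloroplast, because that organelle's own fluorescence can pass for a labeled envelope. A claim about such a ring would need lifetime imaging or a clear excess over matched GFP-free cells. Here the measurement concerns bright signal inside the nucleus, with the chloroplasts across the cell. Their fluorescence cannot account for a shell around the nucleolus, so the standard settings are appropriate.

She can proceed in the usual order.

First, she should coexpress a red nucleolar marker and use transmitted light to confirm the outline of the nucleus. This defines the structure independently of the protein under study.

Second, she should set the laser power and gain so that the brightest nuclear pixels remain below saturation. Clipping would flatten the very intensity differences she wants to measure. A mock-treated sample will give the routine background level, and singly labeled samples will show whether the two tags cross into each other's channels.

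Third, she should collect a short stack with the pinhole near one Airy unit, scanning the channels sequentially. The section to analyze is the one through the middle of the nucleolus, since a grazing section can make a hollow shell look solid.

Fourth, she should draw a line across the nucleolus and compare the two intensity profiles. Green peaks flanking the marker indicate a shell, while green signal that follows the marker across the body indicates filling.

Finally, she should repeat this in a reasonable number of intact cells from independent preparations, checking that the pattern holds across expression levels.

Lifetime measurements and wavelength scans would add work without resolving any doubt in this design. She should run it as planned and report the nucleolar pattern from the ordinary confocal images.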